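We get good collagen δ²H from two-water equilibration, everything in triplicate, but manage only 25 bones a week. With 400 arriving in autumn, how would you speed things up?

I'd switch to comparative equilibration and run duplicates. That cuts six analyses per bone to two, giving about 75 bones a week and finishing in six weeks or so instead of sixteen.

Before autumn, use your two-water method to calibrate two large, homogeneous batches of collagen that bracket your expected values, plus a third as an independent check. Seal and a high-latitude herbivore make good ends. Leave samples and standards together in lab air in loosely folded capsules for at least four days, dry them identically, and run them without further exposure to air. Normalising to the standards then corrects for exchange. Put standards at both ends of each run and after every ten or so capsules.

Validate this on about 20 bones you've already measured, looking for agreement within about 3‰ and no trend. The method assumes that samples and standards exchange alike, so keep two waters for unusual or poorly preserved material.

If your triplicates usually agree within 2‰ and you're comparing groups, singles with every fifth bone duplicated are faster still. If you need each bone's exchangeable fraction, run one capsule per water instead.

Weigh next week's trays while this week's run, and stock up on reactor packing. If the 400 arrive as whole bone, start extracting immediately, as that will become the bottleneck.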